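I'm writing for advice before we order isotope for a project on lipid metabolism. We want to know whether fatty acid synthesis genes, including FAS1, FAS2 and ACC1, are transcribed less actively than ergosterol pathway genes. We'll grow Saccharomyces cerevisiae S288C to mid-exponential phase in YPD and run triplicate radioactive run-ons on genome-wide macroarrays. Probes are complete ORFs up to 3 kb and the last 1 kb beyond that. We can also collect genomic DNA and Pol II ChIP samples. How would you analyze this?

Collect both, because your comparison depends heavily on gene length. FAS1, FAS2 and ACC1 are much longer than typical ergosterol genes. Under your conditions, run-on signal falls with ORF length more steeply than Pol II ChIP signal, which declines only slightly. The gap survives normalization to genomic DNA, and leveling the jump at 3 kb leaves the remaining slope. Low values for those three genes would therefore be unsafe to interpret as weak transcription.

I would proceed as follows.

1. Hybridize genomic DNA to the filters used for run-on. Divide each run-on spot by its DNA signal, then average the triplicates.

2. Take log2 of the run-on and ChIP values and convert each dataset to z-scores. Keep the mean and standard deviation of the log2 run-on data.

3. Sort all measured genes into complete-ORF and terminal-probe classes. Use the whole array, since curves fitted only to lipid genes would absorb the pathway difference you want to measure.

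4. In each class, fit one lowess curve against ORF length for run-on and another for ChIP. Start with a 20% span, and use the full ORF length even where the probe covers only 1 kb.

5. Make the key adjustment at each gene's length: new score = run-on z-score − (fitted run-on − fitted ChIP).

6. Multiply the new score by the saved standard deviation, add the saved mean and take the base-2 antilog.

The resulting length trend will follow ChIP automatically, so that agreement says nothing about accuracy. The excess slope might come from polymerases moving downstream during labeling. It might instead reflect a larger share of arrested polymerases on long genes, which would make your corrected fatty acid values too high.

Use the corrected values for the main pathway comparison, and put the uncorrected comparison in the adjacent panel so readers can see how much of the difference depends on the adjustment.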